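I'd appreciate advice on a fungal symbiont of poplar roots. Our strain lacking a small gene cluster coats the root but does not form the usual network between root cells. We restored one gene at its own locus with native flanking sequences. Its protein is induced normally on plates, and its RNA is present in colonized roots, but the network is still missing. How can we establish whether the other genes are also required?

Most people would first repeat the RNA assay or blot cultures treated with root extract. Neither establishes that the protein is present on a living root, where translation or stability may differ.

Instead, colonize plants in parallel with wild type, the deletion, your strain and a strain carrying the intact cluster, ideally at equal copy number. Section roots when the protein normally appears, including before network formation if it is expressed then. Immunostain them beside plate-grown hyphae of your strain under identical settings. Use deletion-colonized roots for background, and compare signal strength, location and frequency among morphologically equivalent hyphae.

You can conclude that something else in the cluster is required if the full cluster rescues and your strain has comparable protein. Unstained hyphae at a stage that stains in controls suggest a faulty construct. If only network hyphae normally express it, absence could be the reason for the defect or its outcome. Either finding leaves your question open.

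This caution comes from slender evidence in Leishmania, so your sections must show whether it applies to this fungus.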